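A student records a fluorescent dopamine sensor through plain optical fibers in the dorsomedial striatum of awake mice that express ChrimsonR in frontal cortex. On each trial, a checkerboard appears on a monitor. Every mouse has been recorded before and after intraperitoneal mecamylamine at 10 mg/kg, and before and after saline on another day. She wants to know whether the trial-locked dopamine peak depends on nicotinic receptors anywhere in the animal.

Start with what sets the peak. Call its initial height B. Handling, bleaching and habituation leave a fraction r, and the drug leaves a further fraction f. The later peak is therefore B × r after saline and B × r × f after mecamylamine.

This reveals nicotinic dependence only if the injection can suppress the response. When dopamine is driven by optogenetic stimulation of cortical terminals, f can stay near one despite real dependence, and the drug must be infused at the recording site. Here the trigger is a checkerboard. Visually evoked dopamine is sensitive to this systemic dose, so the injections are a suitable test.

Measure the peak after checkerboard onset, keeping each day's two recordings on one scale. Divide the later peak by the earlier one to cancel B. Then cancel r, assuming it is similar on both days:

f = drug-day ratio / saline-day ratio.

Calculate this for each mouse. Values consistently below one support a nicotinic contribution. They do not locate the receptors, but her question does not require that.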